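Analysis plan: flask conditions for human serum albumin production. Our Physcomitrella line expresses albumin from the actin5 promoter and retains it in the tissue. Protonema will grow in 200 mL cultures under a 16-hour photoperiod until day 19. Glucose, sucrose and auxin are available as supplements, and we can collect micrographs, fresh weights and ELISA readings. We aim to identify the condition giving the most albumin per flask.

Our baseline will be sugar-free Knop medium, since 1% glucose or sucrose can abolish most production within this period, and glucose offers no offsetting growth. Triplicate flasks will receive either nothing or 10 µM of the auxin 1-naphthaleneacetic acid.

We will rank conditions by albumin per gram multiplied by fresh weight, sampling on days 7, 13 and 19. Caulonema will not count as success, because sugar induces it while depressing product, whereas auxin induces it while raising product. Support comes from a single line, so any sugar check will run beside baseline flasks until day 19.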